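Dear student,

Anyone glancing at a dish of drugged, motionless liver flukes might declare them dead. Yet paralysed flukes can keep their membranes intact and their enzymes working for days. Stopping movement is easier than killing, and only a separate test of viability shows which the drug has achieved.

Bacterial geneticists can be equally optimistic. Soon after editing an essential gene, they still detect cells with damaging changes, probably because surplus enzyme capacity delays the consequences. Further growth removes many of these apparent successes. In each field, a preliminary sign is accepted for an outcome that takes more. Now to your plan.

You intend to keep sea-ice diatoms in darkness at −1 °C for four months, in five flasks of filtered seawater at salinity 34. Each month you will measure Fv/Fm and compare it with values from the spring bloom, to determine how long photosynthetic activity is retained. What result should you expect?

Your ratio is the preliminary sign, as stillness and early detection were. It measures potential efficiency in the photosystem II that still fluoresces, and never tests sustained electron flow. I suspect that it will decline more slowly than function does, so that you would overstate how long activity lasts. Extending the experiment, as the geneticists do, won't tell you whether that has happened.

Glacier ice algae can keep a ratio near 0.5, typical of active populations, after electron transport has become undetectable. I can't promise that diatoms do the same, so find out. Run a rapid light curve after each dark-adapted reading, starting on the first day and sampling weekly at first. Try nine 20-second steps, choosing the top irradiance to saturate your fresh diatoms. If my suspicion is right, maximum transport should fall while Fv/Fm holds. Describe the cells as active only when transport is measurable, and wherever you lack a curve, say just that variable fluorescence remained detectable.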